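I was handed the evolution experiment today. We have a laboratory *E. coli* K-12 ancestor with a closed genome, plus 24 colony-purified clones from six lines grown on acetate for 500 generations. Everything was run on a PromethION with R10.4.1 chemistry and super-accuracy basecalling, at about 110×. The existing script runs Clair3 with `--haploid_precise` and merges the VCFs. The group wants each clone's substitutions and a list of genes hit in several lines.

Many mutations will occur in just one clone, which makes that flag a worry. Clair3 can mislabel a solid SNP as heterozygous and silently drop it. If the only carrier loses it, recounting the merged sites will never find it, and I could overlook a repeatedly hit gene. Admitting every heterozygous call would add more errors than it fixed.

So I need another source of candidates. I'll run BCFtools on the same alignments to the ancestor and filter each caller separately, starting near 0.8 allele frequency and taking quality cutoffs from its own scores. Then I'll pool all sites and recount them in every clone, writing N unless both strands show a clear majority. For disagreements, I'll rerun Clair3 without the flag and restore heterozygous calls only when BCFtools and the counts back them. Uniquely mapped repeats at normal depth stay in.

This rescue hasn't been benchmarked, and both callers could share basecalling errors. I'll check a few clones against Illumina reads and polished assemblies.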